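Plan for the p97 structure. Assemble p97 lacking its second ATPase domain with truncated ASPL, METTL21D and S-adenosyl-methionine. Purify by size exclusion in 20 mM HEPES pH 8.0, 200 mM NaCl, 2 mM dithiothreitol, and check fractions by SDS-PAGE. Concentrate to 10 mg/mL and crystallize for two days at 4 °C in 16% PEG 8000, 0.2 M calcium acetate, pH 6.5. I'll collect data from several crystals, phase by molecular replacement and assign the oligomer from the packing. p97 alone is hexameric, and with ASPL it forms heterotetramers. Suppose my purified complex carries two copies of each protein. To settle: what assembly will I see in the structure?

Let's start with what goes into the drop. We have two copies each of p97, ASPL and METTL21D, which fits the p97–ASPL heterotetramer carrying two methyltransferases. At very roughly 200 kDa, our 10 mg/mL is about 50 micromolar complex.

Could crystallization change the subunit count? We are lowering the pH to 6.5 and adding calcium acetate, either of which could weaken an interface, and a lattice can select a minor species. But those effects would have to break a complex that survived dilution on a sizing column in 200 mM salt. We are now concentrating it and adding PEG, both of which generally favour association, and two days in the cold gives little opportunity for proteolysis. Dissociation is possible, but nothing here makes it the likely outcome. Rebuilding the p97 ring is less likely still, because ASPL dismantles that ring and remains bound.

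Could we miscount when we read the packing? If the particle's twofold axis coincides with a crystallographic one, the asymmetric unit will contain only one copy of each protein. We could equally find several particles in it. Neither changes the assembly, so we generate the symmetry mates and look for the substantial interface that recurs across our crystals, comparing it with the p97–ASPL heterotetramer. We should also use individual domains or subunits for molecular replacement, since an intact p97 ring would be the wrong search model.

So we should expect a 2:2:2 heterohexamer, with two p97 molecules and two ASPL fragments forming the core and one METTL21D bound to each p97. It should look like a roughly twofold-symmetric pair of heterotrimers, with no six-membered p97 ring. The methyltransferase sites may hold S-adenosyl-homocysteine if the cofactor has turned over, but the subunit count should match our purified complex.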